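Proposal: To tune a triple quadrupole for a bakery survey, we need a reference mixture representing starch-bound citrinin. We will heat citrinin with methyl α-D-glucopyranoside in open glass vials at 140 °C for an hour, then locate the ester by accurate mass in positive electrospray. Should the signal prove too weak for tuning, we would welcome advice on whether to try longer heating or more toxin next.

Review: Both fallbacks retain a small molecule in place of the polymer you care about. A substitute can resemble the real material and still react differently, in which case pushing it harder may only make more of the wrong products. Here the glucoside represents starch, and repeated weak signals could cost you your citrinin stock and persuade you that no reference mixture can be made.

For unknown reasons, methyl glucoside consumes citrinin while giving at most traces of identifiable conjugates. Try starch itself next, or better, first. Mix 100 mg soluble starch with 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile), evaporate overnight, and heat as planned. Digest with 2 mL water and 100 µL heat-stable α-amylase at 95 °C for 30 minutes before cleanup and LC-MS.

Change the target too, because the intact ester is barely seen. Locate the glucose conjugate that has lost both water and CO₂, at m/z 369.154, check for its citrinin-derived fragment at 207.102, and develop your transitions from that digest.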